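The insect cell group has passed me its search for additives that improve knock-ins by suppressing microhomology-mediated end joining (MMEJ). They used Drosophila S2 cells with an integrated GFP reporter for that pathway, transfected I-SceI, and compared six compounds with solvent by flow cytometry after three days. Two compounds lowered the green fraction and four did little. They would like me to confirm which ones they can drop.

Dropping a compound means trusting that unchanged fluorescence reflects unchanged repair. Yet something that turns this reporter green without I-SceI could be a good inhibitor and still look useless. Repeating the screen or correcting for transfection would not rescue it. The evidence for such behavior is narrow and comes from human cells, so I must find out directly whether it happens here.

The essential plate has solvent and all six compounds, each with and without nuclease, at the screening doses for three days. The wells lacking nuclease decide what follows. Wherever they match solvent, I can accept the ordinary comparison. Wherever they gain an appreciable share of the nuclease-induced signal, that compound's result is confounded and it stays on the list. I can subtract its own background for a rough guess, but the two sources may not sum neatly.

For those compounds, I need a non-replicating MMEJ plasmid, linearized in a tube, with a promoter that works in fly cells. I would start with 6-base microhomologies set 10 bases back from the ends, which favors dependence on polymerase theta. Other colors can mark transfection, homologous recombination and non-homologous end joining.

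After about two hours of pretreatment, one set of wells gets cut reporters and another gets intact ones. Every compound and solvent needs both, so that altered expression is not mistaken for altered repair. I read them at 24 hours and verify that cell cycle profiles have not shifted.

For each well, F = (reporter-positive count × mean intensity)/(marker-positive count × mean intensity). I then compare 100 × F(cut)/F(intact) between compound and solvent.

Knocking down polymerase theta should lower the MMEJ signal, which I must confirm in these cells. The mammalian DNA-PKcs inhibitor check does not carry over, since Drosophila lacks that kinase.

Finally, a one-day assay without native chromatin or replication cannot prove inhibition at a chromosome. Any compound it rescues goes into an actual knock-in test.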